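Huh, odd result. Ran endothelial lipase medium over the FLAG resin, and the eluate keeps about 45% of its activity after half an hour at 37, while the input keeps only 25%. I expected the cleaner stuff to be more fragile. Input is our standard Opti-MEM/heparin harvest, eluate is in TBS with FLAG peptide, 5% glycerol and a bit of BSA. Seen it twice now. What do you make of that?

My best bet is that you've washed away the heparin. Although it stabilizes LPL, heparin at around 1 U/ml can speed soluble EL's decay at 37°C. Assuming simple decay, your half-life has gone from about 15 to 26 minutes, which that could explain. Check your harvest concentration, though, as the effect is uncertain at lower doses such as 0.1 U/ml.

You've also moved EL into a kinder buffer. Purified proteins are often fragile because they've lost their carrier protein, but Opti-MEM has very little to begin with, while your eluate has BSA and glycerol to limit sticking and unfolding. Opti-MEM also contains bicarbonate and drifts alkaline outside the incubator.

Next, the resin may have removed a protease, since EL is cleaved by furin-like convertases. Less likely, the most fragile enzyme died during purification, leaving a sturdier population.

The quickest test is a heparin add-back alongside a buffer swap. Spin-desalt some input into complete elution buffer (most heparin will stay with the protein), and compare it with untreated input, eluate, and eluate with heparin at the harvest concentration. Take samples at 0, 15, 30 and 60 minutes in low-binding tubes, normalizing each to its own time zero. Match starting activities and final assay buffers, and stay in the linear range, since a concentrated eluate that saturates the assay will look falsely stable. Subtract mock medium too, as the input may contain other lipases.

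If heparin speeds the eluate's decay, use less at harvest and match carryover across samples. If the desalted input catches up, it's the buffer, and adding the same BSA and glycerol plus 20 mM HEPES at pH 7.4 to your harvests may give you the benefit without purifying. Check the warm pH of both samples, because Tris drops about 0.3 units between room temperature and 37°C.

If neither explains it, dilute eluate into fresh versus mock-conditioned medium and blot before and after warming. Loss of full-length EL with a growing fragment points to cleavage, so try a convertase inhibitor or a shorter harvest. If the eluate stays stable in both, you've probably selected sturdier enzyme, and I'd use single-use aliquots of that for longer incubations.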